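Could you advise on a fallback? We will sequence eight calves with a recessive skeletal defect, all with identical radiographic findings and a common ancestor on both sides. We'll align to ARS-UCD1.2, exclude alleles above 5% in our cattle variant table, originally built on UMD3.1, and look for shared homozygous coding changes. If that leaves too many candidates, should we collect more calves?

Mixed diagnoses would be most people's first thought, but the matching radiographs and pedigree make them unlikely. Consider instead that your screen eliminates only what an earlier survey managed to record. Ordinary things that the survey overlooked come out looking exceptional.

An unrecorded allele nearly fixed in your breed would be homozygous in all eight calves, and in most further calves too. You could spend a season collecting and still blame the wrong gene. Human exome annotations can lack very common alleles, probably owing partly to transfer between assemblies and to indel calling. I can only suspect the same of your table.

So try reannotation first, treating no entry as no information. Normalize the calls, then exclude anything above 5% in current cattle resources on your assembly, combining genome, any exome, and breed data. Review borderline removals, since a popular sire can make a harmful allele fairly common. If gaps explain the excess, formerly blank candidates should acquire high frequencies. Genotype those still unlisted in healthy animals of the breed.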